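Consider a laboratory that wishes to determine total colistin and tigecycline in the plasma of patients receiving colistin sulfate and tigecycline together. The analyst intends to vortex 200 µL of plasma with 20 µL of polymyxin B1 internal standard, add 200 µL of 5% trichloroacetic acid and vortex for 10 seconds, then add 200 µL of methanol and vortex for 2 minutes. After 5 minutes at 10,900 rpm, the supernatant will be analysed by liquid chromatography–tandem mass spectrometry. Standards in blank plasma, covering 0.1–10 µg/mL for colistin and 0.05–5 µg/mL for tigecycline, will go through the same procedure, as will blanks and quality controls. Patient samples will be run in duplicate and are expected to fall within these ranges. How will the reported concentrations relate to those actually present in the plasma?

A colistin molecule starts out partly bound to plasma protein, as does tigecycline. When the acid arrives, the proteins unfold and clump within seconds, and either drug could be trapped. But at this pH both drugs and proteins are positively charged, which favours release, and two minutes in roughly one-third methanol loosens hydrophobic contacts. Some drug may stay in the pellet, but calibrators lose it too, and polymyxin B1 closely follows colistin. A meaningful bias would need recovery to differ by roughly 15% or more between patients and standards, or across the range. With micromolar drug, denatured binding sites and a vast excess of protein, that is unlikely, and your controls would expose concentration dependence.

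The molecules then wait for injection. Acid slows tigecycline's oxidation, and any modest epimerisation is shared by standards prepared alongside. Colistin is stable there, and because your patients receive the sulfate, there is no methanesulfonate prodrug to hydrolyse into extra colistin.

Your reported values should therefore match the total plasma concentrations, bound plus free, within ordinary assay error of roughly 15%, or 20% at the lowest standard. No recovery correction is needed, and you can use the procedure as written.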